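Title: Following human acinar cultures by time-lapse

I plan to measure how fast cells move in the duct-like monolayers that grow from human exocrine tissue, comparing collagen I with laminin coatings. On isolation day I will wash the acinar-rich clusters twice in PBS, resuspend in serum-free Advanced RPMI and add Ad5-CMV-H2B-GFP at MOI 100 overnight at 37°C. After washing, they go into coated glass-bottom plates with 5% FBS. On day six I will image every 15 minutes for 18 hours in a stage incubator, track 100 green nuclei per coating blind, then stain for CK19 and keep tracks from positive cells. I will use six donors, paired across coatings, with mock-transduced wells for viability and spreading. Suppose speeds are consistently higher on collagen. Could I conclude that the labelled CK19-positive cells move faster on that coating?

The first thing I wonder about is which cells end up being tracked. Acinar cells gain CK19 in culture, while contaminating duct cells already express it, and the CMV promoter can label both. The stain could therefore look perfect while concealing a ductal origin. That would undermine a claim about acinar-derived cells, but the proposed conclusion concerns only labelled CK19-positive cells, which is exactly what is measured.

Could labelling manufacture the difference? Enzymes released by acinar tissue might reduce transduction in serum-free medium, and the virus will mainly reach the outside of each cluster. However, washing lowers the enzyme load, transduction precedes the split between coatings, and poor labelling would be obvious. The adenoviral genome dilutes with division, so green nuclei at day six may favour slower dividers, but H2B-GFP is long-lived and the claim already excludes unlabelled cells. The mock wells cover gross viral effects on health and spreading.

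Next I consider the surface itself. After six days, serum proteins and secreted matrix will have modified both coatings, and the monolayers may differ in crowding or differentiation. Those could influence speed, but they are consequences of plating on each coating. They would matter for a claim about direct receptor engagement, which is not being made. As for tracking, at a rough estimate of 10 to 40 micrometres per hour, cells would move about a nuclear diameter or less between frames, so frequent identity swaps seem unlikely. Staining straight afterwards allows the final positions to be matched to CK19.

I would go ahead as planned. If speeds are consistently higher across the six paired donors, I would be fairly confident in concluding that the labelled CK19-positive cells move faster on collagen I than on laminin under these culture conditions. The risk that a hidden artefact overturns that particular reading seems low.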